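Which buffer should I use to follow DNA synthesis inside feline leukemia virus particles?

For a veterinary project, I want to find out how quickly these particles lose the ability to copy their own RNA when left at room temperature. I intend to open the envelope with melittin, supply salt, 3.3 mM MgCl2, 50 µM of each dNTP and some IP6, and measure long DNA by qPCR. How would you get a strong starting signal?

Most people would first turn up the IP6, since it stabilizes cores. In the related Moloney murine leukemia virus, that gives only limited synthesis. At your magnesium and dNTP levels, Moloney particles also need millimolar ribonucleotides, even though these are not built into DNA. Either ATP or CTP at 6.7 mM gives full activity, whereas the same amount of GTP or UTP stabilizes cores without meeting the need.

Whether the feline virus behaves this way is an open question, so check with fresh particles. Fix IP6 at 40 µM and prepare three reactions: your mix as written, your mix plus 6.7 mM pH-matched ATP, and your mix with less MgCl2 and no ATP. The third matters because ATP binds magnesium. Add a tube without dNTPs to measure background DNA.

If the plain mix is well above background and as productive as the others, use it. If reducing magnesium helps as much as ATP does, optimize magnesium. If ATP alone raises the yield, include it at 6.7 mM for every storage time point.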